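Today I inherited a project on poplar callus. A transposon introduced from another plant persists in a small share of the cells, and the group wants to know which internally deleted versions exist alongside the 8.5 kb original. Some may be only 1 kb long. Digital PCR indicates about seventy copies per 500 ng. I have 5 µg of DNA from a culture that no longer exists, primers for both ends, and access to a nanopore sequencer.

Most people would start by separating long and short material, and I am tempted too. If I assume gains of 1.9 and 1.5 per cycle, forty cycles favor short products about 10,000-fold. But I have measured neither gain, and that arithmetic ignores what happens when PCR is interrupted, purified, and restarted. With short rounds I can expect bands up to full length, probably because reagents are renewed and primer artifacts removed. Fractionating now would risk molecules I cannot replace.

I will begin with 500 ng in 50 µl, using LongAmp Taq and outer primers for six cycles, followed by 1.0× beads. Two cycles with nested primers will put unique molecular identifiers (UMIs) and universal tails on both ends. I will clean that with 0.9× beads in a buffer favoring fragments above 1.5–2 kb, watching later that my smallest forms survive.

The next part matters most. All the tagged product goes into ten cycles with universal primers, extending for ten minutes at 65°C. I clean with 1.0× beads, elute in 30 µl, and put 10 µl into fresh mix, continuing until I have done four rounds.

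I will look for a broad ladder, remembering that brightness reflects mass, and calculate ligation input as fmol ≈ 1,515 × ng / mean bp. My read filter must admit the 1 kb forms. I will group by UMI pair, drop chimeric pairings, and aim for about fifteen reads per consensus. Because pre-amplification gives one original several tags, I will merge similarly sized sequences above 99.5% identity. Only recurrence among about six independent reactions will count as evidence of multiple copies.

I expect to recover only around a tenth of the input, without trustworthy proportions. Support for this schedule comes from human DNA, so I will pilot one poplar reaction beside a small limiting-dilution set. I will fractionate only if long elements are actually missing.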